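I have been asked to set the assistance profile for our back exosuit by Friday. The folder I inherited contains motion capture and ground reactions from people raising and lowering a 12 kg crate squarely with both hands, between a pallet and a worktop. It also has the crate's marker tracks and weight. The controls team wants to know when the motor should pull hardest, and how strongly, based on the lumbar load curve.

Most people would start by loading each hand with F = −(m/2)(a − g), using crate mass, crate acceleration and the gravity vector, then matching the motor to the resulting peak. But the pallet gives up the weight gradually, and the worktop accepts it gradually. Ignoring that can inflate peaks in the opening and closing quarters by as much as 25% or so, and push them towards pickup or placement. I could end up commanding too much assistance at the wrong moment.

Today I'll divide each phase into quarters using crate height to find its ends, and extract early and late peaks separately. Then I'll check whether the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. The equivalent root-mean-square test could pass while hiding a spike.

Before tuning, I need six-axis handle measurements synchronised with ground reactions. I'll transform forces, moments and application points into lab coordinates and apply them in place of the crate's mass. Findings vary between labs, so I'll overlay both curves to see whether ours differ. Until then, Friday's settings are provisional.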